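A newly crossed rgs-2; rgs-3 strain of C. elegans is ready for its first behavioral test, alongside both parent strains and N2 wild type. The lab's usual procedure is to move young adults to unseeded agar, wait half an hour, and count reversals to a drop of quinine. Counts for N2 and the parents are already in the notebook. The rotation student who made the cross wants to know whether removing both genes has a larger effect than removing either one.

A half-hour result could suggest that the mutations cancel each other when the double mutant is merely slower to become hypersensitive.

Consider what produces a reversal. RGS proteins restrain signaling in the ASH neurons. In the working model, a large excess of signaling reduces synaptic output, whereas a modest excess enhances avoidance. Food deprivation dampens signaling, carrying a mutant from defective to hypersensitive. Losing two inhibitors should lengthen that passage. This explanation is unproven, but plan for about 30 minutes in the singles and 45 to 60 in the double, and check against your own curves.

Since equal waits need not produce equal states, time must vary. Test separate animals of every genotype at 10, 30, 45 and 60 minutes, using at least 40 per condition across three days. Include buffer, 1 mM quinine to expose hypersensitivity and 10 mM to expose failure.

Wild-type avoidance also falls, so calculate D(t) = mutant fraction at t − N2 fraction at t for each dose. Plot D, test the genotype-by-time interaction and extend any rising curve. Judge the cross from whole curves.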